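A hasty reader would rule out alkaline extraction for sequencing diagnostic tuberculosis cultures, since alkali unpairs DNA and the library enzyme needs paired strands. Some such extracts nevertheless work well after clean-up, for reasons that remain unknown.

Spiders kept for years in strong ethanol at room temperature are similarly dismissed as sources of RNA. They can supply thousands of gene sequences, probably because drying slows breakdown. Both dismissals underestimate what rough treatment leaves behind.

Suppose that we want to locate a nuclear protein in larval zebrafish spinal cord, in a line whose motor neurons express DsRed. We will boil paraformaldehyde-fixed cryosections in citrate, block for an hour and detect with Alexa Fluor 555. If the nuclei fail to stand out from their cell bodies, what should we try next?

This plan also treats a molecule as lost to processing, when a detectable amount may endure. Boiling replaces the alkali or storage, and DsRed the nucleic acid. Here the remnant would be a nuisance, mimicking cytoplasmic staining that no extra blocking could cure.

In retina, DsRed and YFP can outlast both GFP-quenching heat and lithium borohydride. Laboratories disagree, and spinal cord needs its own test. Compare unstained sections before and after boiling with a boiled non-transgenic sibling, all at the staining exposure. If red persists, keep it as the motor neuron marker and detect the nuclear protein in far-red.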